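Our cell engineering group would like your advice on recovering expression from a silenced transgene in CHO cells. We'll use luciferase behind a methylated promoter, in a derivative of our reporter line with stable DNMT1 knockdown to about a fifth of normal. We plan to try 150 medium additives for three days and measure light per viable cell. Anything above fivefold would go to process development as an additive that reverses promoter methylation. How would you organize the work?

Treat restored expression and lost methylation as two separate measurements. In cells with scarce, truncated DNMT1, drugs that inhibit EZH2, EED or class I HDACs can activate a methylated reporter without demethylating it. That has not been established for CHO cells or for a knockdown of full-length DNMT1, but it is a good reason to run a short pilot. Silence in untreated cultures won't tell you whether your line responds this way.

1. Seed the knockdown line and the reporter line it came from in replicate wells. Give each line four separate treatments: vehicle, 1 µM tazemetostat to inhibit EZH2, 300 nM mocetinostat to inhibit class I HDACs, and 200 nM decitabine as the demethylating control.

2. After 72 hours, measure light per viable cell and divide by the vehicle value for the same line. Comparing the two lines shows whether the knockdown line is the more responsive.

3. If tazemetostat or mocetinostat raises expression, expect some additives to score without removing methylation, and carry extra leads forward. If only decitabine does, those hits are less likely at this promoter. Should there be no time for the pilot, budget for them anyway.

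4. Run the 150 additives, using your fivefold cutoff to select leads.

5. Regardless of the pilot result, bisulfite-sequence the promoter in cells given each lead and in matched vehicle cells. Compare the fraction of methylated CpGs across the same region. This step matters most, since your claim to process development depends on it.

6. Where light rises and methylation holds steady, use qPCR to see whether the transcript rises too. ChIP at the promoter will show whether H3K27me3 falls or H3K27ac rises.

Send process development two lists. Describe additives that lower promoter methylation as demethylating, and describe the rest as raising reporter output with methylation unchanged.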